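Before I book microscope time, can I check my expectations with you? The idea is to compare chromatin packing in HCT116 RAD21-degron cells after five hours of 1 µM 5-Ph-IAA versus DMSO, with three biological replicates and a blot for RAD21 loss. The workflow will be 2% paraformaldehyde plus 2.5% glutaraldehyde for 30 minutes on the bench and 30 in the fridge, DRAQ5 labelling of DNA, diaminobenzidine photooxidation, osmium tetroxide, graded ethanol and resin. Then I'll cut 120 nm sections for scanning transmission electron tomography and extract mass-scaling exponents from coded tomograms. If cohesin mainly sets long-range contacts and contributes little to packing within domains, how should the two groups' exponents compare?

The fixation catches my eye first, because you're measuring nanoscale packing after crosslinking, and aldehydes can shift chromatin somewhat. Would that alter the comparison? It would have to act differently on RAD21-depleted cells, or flatten the structure so thoroughly that real differences disappeared. But 2.5% glutaraldehyde reaches cultured cells and immobilises their contents within seconds to minutes, and it preserves fine structure well. It mainly crosslinks histones and other abundant proteins, and cohesin is scarce beside nucleosomes, so removing it barely changes what the fixative acts on. Both groups also share the dehydration and embedding, and roughly uniform shrinkage moves a log-log mass curve without much changing its slope. So I don't see that changing your prediction.

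If cohesin contributes little within domains, the exponents should be about the same, probably between 2 and 3 for three-dimensional scaling, with heavily overlapping distributions despite clear RAD21 loss on the blot. Fit the same within-domain length range in both groups, and expect a difference comparable to the scatter among your three replicates. I'd book the time.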